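A DNA end stripped of its phosphate still has a 3′ hydroxyl. That probably explains why targeted nanopore sequencing struggles with amplified cDNA: huge numbers of supposedly dead ends still catch adapters, which then tie up pores. I note that disabling the obvious chemical handle can leave others, and abundance makes them count.

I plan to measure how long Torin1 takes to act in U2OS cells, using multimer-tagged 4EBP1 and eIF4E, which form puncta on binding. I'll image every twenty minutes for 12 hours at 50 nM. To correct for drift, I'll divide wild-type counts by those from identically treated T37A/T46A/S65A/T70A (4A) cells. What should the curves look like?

Dividing by that line assumes it is inert, although only its best-known handles are gone, and whatever remains may add up. The four alanines match the missing phosphate, and other regulated sites probably match the hydroxyls. If so, both raw curves will climb. My ratio would understate the drug response and could distort its timing, while I blamed the reference's rise on drift.

This reporter's 4A version can gain puncta under mTORC1 inhibition, so I shouldn't count on it as an always-on reference or counter-screen. Other labs' findings are inconsistent, and I'll check against vehicle first. Unlike the hydroxyl, the extra sites are unidentified, so I'll replace every serine and threonine with alanine. Alanines at RAIP, residues 13–16, are a less established option. I'll divide only by a line that stays equally high in drug and vehicle at matched fluorescence.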